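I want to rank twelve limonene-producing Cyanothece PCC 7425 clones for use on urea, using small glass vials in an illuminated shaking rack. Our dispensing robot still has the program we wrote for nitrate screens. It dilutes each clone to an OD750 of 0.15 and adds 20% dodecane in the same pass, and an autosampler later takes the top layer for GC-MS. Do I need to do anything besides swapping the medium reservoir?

Dodecane tolerance depends on the medium, and dilute cells of this strain that cope on nitrate are inhibited on urea. Your program would probably lose more limonene through stunted growth than it saves by trapping early. Move solvent dispensing to a second pass at 72 hours. That timing is only lightly tested, so first try immediate, delayed and no dodecane in triplicate, alongside nitrogen-matched nitrate vials. Divide overlaid growth by solvent-free growth to detect inhibition, then screen with the schedule that recovers the most limonene per culture volume.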